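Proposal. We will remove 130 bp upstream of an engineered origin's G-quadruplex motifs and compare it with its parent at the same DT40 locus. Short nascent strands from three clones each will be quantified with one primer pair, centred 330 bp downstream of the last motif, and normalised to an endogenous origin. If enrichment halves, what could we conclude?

Review. Reading a deletion series with common primers can mean observing a different place in each construct, so that location is mistaken for activity. This requires the edit to change the spacing between the motifs and the amplicon. Removing DNA between them draws the amplicon up the nascent-strand peak, and can flatter the shortened origin about twofold.

This deletion, however, lies upstream. Both constructs will be measured 330 bp from the last motif, so the distances already match and the single pair is appropriate. A halving that is consistent across clones would support the conclusion that the removed segment promotes initiation at this site. I recommend proceeding as written.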